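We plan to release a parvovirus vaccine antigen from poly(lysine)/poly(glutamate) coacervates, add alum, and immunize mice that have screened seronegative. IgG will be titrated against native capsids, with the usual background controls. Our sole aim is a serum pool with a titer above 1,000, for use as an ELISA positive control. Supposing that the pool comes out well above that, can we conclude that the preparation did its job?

Best answer: Antibodies from earlier exposure needn't trouble you, as the mice start seronegative. I did notice that the carrier gets injected along with its cargo, and such passengers can weaken a response without destroying the antigen. With these polymers and alum, recovered parvovirus gives less IgG than free virus, perhaps because the chains shield epitopes or crowd the adjuvant. That may well happen in your mice.

It would matter if you claimed to match free virus, but you are asking whether a directly measured titer passes a fixed mark. An effect that lowers the response can't create a false pass, and the antibodies in the pool are there whether or not another preparation would have raised more.

So yes, you could draw that conclusion with no additional groups. Record the titer, aliquot the pool and use it.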